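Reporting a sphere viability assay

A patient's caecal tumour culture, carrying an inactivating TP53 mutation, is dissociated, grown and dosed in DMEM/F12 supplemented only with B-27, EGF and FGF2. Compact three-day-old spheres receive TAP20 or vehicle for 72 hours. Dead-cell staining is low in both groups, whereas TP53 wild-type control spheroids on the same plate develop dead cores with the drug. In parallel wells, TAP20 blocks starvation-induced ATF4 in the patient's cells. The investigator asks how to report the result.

Report that GCN2 inhibition did not kill this culture under the conditions tested, using the ordinary comparison of drug with vehicle.

A negative result needs more caution when the dosing medium contains Y-27632. That common survival supplement can conceal core killing, and the assay must then be repeated with and without it. These cells were handled in medium whose only additions were B-27, EGF and FGF2. There is no Y-27632 to remove, so the analysis proceeds as usual.

1. Confirm that treated and vehicle spheres began at similar size and compaction. Rich medium is suitable, because compact spheres generate internal nutrient shortages.
2. Draw core and rim regions on the 72-hour images. Subtract the product of area and mean background from each region's integrated dead-cell density.
3. Compare the drug values with vehicle, and present the responsive control alongside them. Cleaved PARP or cleaved caspase-3 staining will establish whether the control's core death is apoptotic.
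4. State the TP53 mutation. This form of killing appears to require functional TP53, so survival is plausible, although the assay does not prove that the mutation caused it.
5. Include the ATF4 result as evidence that the compound was active in the patient's cells. A glutamine-restriction survival test would add nothing decisive, since inhibition is associated with killing in some laboratories and protection in others.
6. Assess growth as a separate endpoint. Surviving cells may still use GCN2 to proliferate, independently of ATF4. Inhibitors differ in this respect, so support any growth claim with knockdown.

Evidence on these responses is limited and not uniform across laboratories, which is why each run should be checked against its own responsive control. That control worked here. The report can read, "TAP20 caused no detectable killing of these TP53-mutant spheres over 72 hours, with pathway inhibition and assay responsiveness confirmed."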